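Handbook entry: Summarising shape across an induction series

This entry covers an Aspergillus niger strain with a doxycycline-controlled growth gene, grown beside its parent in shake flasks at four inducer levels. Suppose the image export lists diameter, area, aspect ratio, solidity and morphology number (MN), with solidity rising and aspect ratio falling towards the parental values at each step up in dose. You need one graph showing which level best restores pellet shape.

1. Check the direction of the two shape measurements, because MN rises with solidity and falls with aspect ratio. It can conceal recovery when both decline together, as happens in shake flasks with one inducible A. niger mutant whose pellets get rounder but less solid. Here the pellets get rounder and more solid. Both changes raise MN, so it is a fair summary.

2. Take the exported MN for each correctly outlined pellet and average it within each flask. The flask is the replicate, since its pellets share one culture.

3. Plot the flask means against dose for both strains. Including the parent at every level allows for any effect of doxycycline itself.

4. Subtract the mutant's mean from the parent's at each dose. The target is parental shape, which need not be the smooth circle that scores 1.

5. Label the graph as shape recovery, because uniform enlargement leaves MN unchanged. Use this graph, and choose the level with the smallest gap to the parent.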